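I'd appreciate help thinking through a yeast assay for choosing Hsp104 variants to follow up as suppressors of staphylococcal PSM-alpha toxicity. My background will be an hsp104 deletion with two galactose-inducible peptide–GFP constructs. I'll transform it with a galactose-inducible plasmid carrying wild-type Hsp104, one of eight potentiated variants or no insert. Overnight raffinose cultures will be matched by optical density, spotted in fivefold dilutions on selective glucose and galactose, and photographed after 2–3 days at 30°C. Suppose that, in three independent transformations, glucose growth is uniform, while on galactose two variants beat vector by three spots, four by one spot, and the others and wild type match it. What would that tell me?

The obvious reading is that two variants suppress PSM-alpha toxicity strongly and four suppress it weakly. Three fivefold spots correspond to roughly a 125-fold difference on the dilution series, while one spot is about fivefold and close to the resolution of the assay. Uniform glucose growth shows that you plated comparable numbers of viable cells, and three independent transformations make a chance suppressor mutation unlikely.

Could the winners simply make less peptide or more Hsp104? A second galactose-driven gene might compete for induction machinery, but wild type and the inactive variants impose the same promoter load and grow no better than vector. All share one background and plasmid backbone, and random copy-number differences would not consistently favour the same two variants. Lower peptide levels would therefore have to be a specific effect of those variants, which is a question about mechanism that a routine blot can address during follow-up. Differences in Hsp104 abundance could influence the ranking, but a variant that accumulates well and protects cells is still one you would want to pursue. You are choosing suppressors at this stage, so you do not need to have demonstrated disaggregation.

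The straightforward reading holds. Take the two three-spot variants forward as your leads and keep the four one-spot variants as a second tier. Wild type and the remaining two variants give no detectable protection under these conditions.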